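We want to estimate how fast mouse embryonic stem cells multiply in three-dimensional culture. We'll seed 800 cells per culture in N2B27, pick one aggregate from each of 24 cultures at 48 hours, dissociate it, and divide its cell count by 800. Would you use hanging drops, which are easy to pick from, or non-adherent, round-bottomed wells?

Look at your denominator. It credits the object you pick with everything you put into its container. Whether material collects into a single body can depend on both the liquid and the vessel, and wherever it doesn't, each body starts with only an unknown share of the input.

That is the difficulty with drops here. In N2B27, 800–1,000 of these cells typically form multiple aggregates of uneven size, unlike the single one seen in serum with LIF. Why the media differ is unknown. Your calculation would underestimate growth: an aggregate that began with 200 cells and quadrupled would seem not to have grown at all. Dividing the input by the average number of aggregates wouldn't rescue an individual measurement, because the shares are unequal and you'd probably pick the biggest.

Use the round-bottomed wells, where cells in N2B27 do coalesce. Seed a counted suspension into a 96-well plate, and include a set at about 300 cells, since 800 is in the range where aggregates tend to become disorganised. At 48 hours, make sure that each well contains a single aggregate, then dissociate each separately and divide by that well's input.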